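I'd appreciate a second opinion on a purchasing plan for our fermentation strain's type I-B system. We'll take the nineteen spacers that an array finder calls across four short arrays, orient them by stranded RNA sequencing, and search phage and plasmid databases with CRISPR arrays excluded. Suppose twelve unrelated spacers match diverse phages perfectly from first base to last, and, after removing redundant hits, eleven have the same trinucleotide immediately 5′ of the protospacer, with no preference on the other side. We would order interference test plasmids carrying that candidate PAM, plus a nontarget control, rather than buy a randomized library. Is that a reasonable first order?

Most people would take this motif as the PAM. Type I systems generally recognize a short sequence on the 5′ side of the protospacer, and yours sits there. So how might plasmids carrying it turn out to be the wrong purchase?

Could the spacer boundaries be off? That is my main suspicion with short arrays, because a finder has few repeats to compare. If it left repeat bases on the spacers, I would be reading the flank at the wrong position. But those bases should often mismatch the phages at one end. Your twelve match from first base to last, which argues strongly against it.

What if the finder trimmed real spacer bases and called them repeat? Those bases would have to be shared by nearly every spacer in an array. That might happen once by chance. It is unlikely to happen the same way across several arrays, and inconsistent trimming would scatter the motif. You have eleven of twelve in the same register.

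Could the strand be reversed? Arrays can be transcribed in antisense. Still, your RNA orientation and the expected PAM side agree, and the other flank shows nothing. Could the motif be the end of a repeat in someone else's array? You excluded arrays. Could it reflect shared ancestry or base composition? The spacers are unrelated, the phages are diverse, and redundant hits are gone. Composition alone would hardly give one triplet on one side so often.

Finally, does a motif selected during acquisition also work for interference? Usually it does. Interference often tolerates additional triplets, which a library would reveal. You don't need that full range to ask whether the system is active.

None of these alternatives fits as well as a real PAM, and I am confident in the candidate. Yes, order the test plasmids and the nontarget control as planned.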